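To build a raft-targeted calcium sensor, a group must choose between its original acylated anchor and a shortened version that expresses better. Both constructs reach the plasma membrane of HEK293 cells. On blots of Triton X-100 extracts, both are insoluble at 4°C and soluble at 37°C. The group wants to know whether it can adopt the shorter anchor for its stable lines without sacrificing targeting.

The customary approach treats matching cold and warm fractions as equivalence, but unequal anchors can give that match too.

Suppose each sensor molecule dissolves above some threshold temperature, with stronger association raising the threshold. The pelleted share, p, is then the share whose thresholds exceed the extraction temperature. If nearly all thresholds lie between 4°C and 37°C, p is near one in the cold and near zero in the warmth for either anchor. Now extract at the lower edge of the original anchor's thresholds. Most of its molecules remain, while an anchor with lower thresholds largely dissolves. The pellet/soluble ratio, p/(1 − p), now distinguishes them.

Find that edge by testing the original construct around 20°C, since evidence for any universal value is sparse. At one fixed setting, give both constructs 10 minutes in 1% Triton, centrifuge, and blot equal proportions. Compare background-corrected ratios by Welch's t-test across at least three biological replicates.

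A clear drop favours keeping the original. Closely matching ratios support switching, although detergent resistance cannot prove targeting in living cells.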